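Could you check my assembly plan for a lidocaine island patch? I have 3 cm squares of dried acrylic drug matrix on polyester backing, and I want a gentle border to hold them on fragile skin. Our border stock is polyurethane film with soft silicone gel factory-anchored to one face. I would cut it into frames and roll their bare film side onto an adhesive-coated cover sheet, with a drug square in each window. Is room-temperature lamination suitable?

Yes, laminate as planned. Trouble arises when separately cured silicone gel is pressed against an acrylic matrix, because that weak joint can part during removal and leave gel on the skin. Such designs need the silicone coated as a liquid and cured on the dried matrix. Your gel is already anchored to polyurethane, and the joint you are making is between ordinary adhesive and film. Keep the gel's liner on, position the frames and squares, roll with even pressure, and do your usual peel check before cutting the batch.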